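How far can I trust a marker's reputation? I've been reading about OX40-Cre, a mouse line used to delete genes in activated and regulatory T cells. It also deletes them in epidermis, so disease arising in the skin itself can be blamed on T cells.

Then there is O4, a stain for the myelin-forming lineage. When rat fat stromal cells are reprogrammed, the factor Sox10 alone switches it on without fully converting them, inflating the apparent success. Both labels pick up extra cells in settings their reputations never covered.

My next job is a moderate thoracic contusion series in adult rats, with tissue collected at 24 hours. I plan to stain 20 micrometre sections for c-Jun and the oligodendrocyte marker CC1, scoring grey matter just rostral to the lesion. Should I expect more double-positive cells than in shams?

I would be letting one antibody name cells whose state I have just changed. Altered cells can acquire labels they normally lack, and their properties get credited to the expected population. CC1 is my O4, injury my reprogramming, and neurons could be my overlooked epidermis. In mice, grey matter neurons near a contusion can become CC1-positive by 24 hours. If rats do likewise, neuronal c-Jun could raise my count with no oligodendrocyte response at all. That remains a suspicion.

So I may see a rise, but CC1 alone can't tell me whose it is. Unlike the Cre problem, this wouldn't show in healthy tissue: mouse CC1 still works in sham grey matter, as it does in injured white matter. I'll add the neuronal marker NeuN and compare its overlap with CC1 in injured and sham rats. I'll score white matter separately, and accept grey matter cells as oligodendrocytes only when CC1 accompanies nuclear SOX10.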